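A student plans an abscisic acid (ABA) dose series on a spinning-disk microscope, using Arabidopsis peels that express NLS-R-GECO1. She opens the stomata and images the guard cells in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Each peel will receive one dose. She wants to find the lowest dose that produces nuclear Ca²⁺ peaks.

1. How will peaks arise in her recordings? Some will reflect ABA, but 20 µM CaCl₂ can itself trigger them, even alongside 50 mM KCl. An ineffective dose could therefore look active.

2. What should she change? She should keep the complete recipe for opening, then omit CaCl₂ from both the five-minute baseline and every ABA dilution.

3. How can she verify this, given that the evidence is narrow? She should run 45-minute vehicle controls with and without calcium. Those without should stay flat, while a strong ABA dose should still work.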